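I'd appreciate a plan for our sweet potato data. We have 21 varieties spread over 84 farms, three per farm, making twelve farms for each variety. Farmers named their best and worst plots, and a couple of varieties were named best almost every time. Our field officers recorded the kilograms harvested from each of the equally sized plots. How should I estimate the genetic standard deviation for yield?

Use an ordinary mixed model on the kilograms. Near-constant winners cause trouble when means must be inferred from ranks: their variances balloon, weighting discounts them, and genetic SD comes out low, especially with few farms and a genetic SD around twice the residual SD or more. Your officers weighed every plot, so you know each winning margin directly.

Fit yield = intercept + farm + variety + error by REML, with farm and variety random. Inspect the residuals as usual, then report the square root of the variety variance with a confidence interval.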